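What you fail to get out of its packaging, you fail to measure.

Think of bacteria releasing a peptide into a reactor. Treat the liquid with acid, run your chromatography, and you may find almost nothing. Heat it with detergent, run a gel, and there is your product, which was probably inside little membrane bubbles. The extraction decides whether it seems to exist.

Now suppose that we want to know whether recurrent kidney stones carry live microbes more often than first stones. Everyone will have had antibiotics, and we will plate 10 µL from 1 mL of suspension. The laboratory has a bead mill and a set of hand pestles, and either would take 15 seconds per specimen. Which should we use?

We are extracting an enclosed target again, so expect the less complete opening to read lower. Our microbes are the peptide, and lumps of stone are probably the bubbles. We would undercount carriers, perhaps unequally if one group's stones are harder.

But we need our target alive, and no analogy tells us whether the mill is too violent. As it happens, one short cycle appears to free more than it kills. Counts can be barely detectable, and brief grinding loses roughly a quarter of positives, although that estimate is provisional. So take the mill for both groups. Match the fragment masses, use metal beads in reinforced tubes, and run once for 15 seconds at about 8,000 rpm.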